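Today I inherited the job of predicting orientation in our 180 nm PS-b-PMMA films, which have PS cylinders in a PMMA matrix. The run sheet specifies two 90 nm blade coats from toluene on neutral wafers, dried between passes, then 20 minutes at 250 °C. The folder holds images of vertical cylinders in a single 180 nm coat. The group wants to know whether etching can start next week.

I can't sign this off from those images. If the first coat survives, each half may microphase-separate before the boundary heals, and its early orientation could outlast the anneal. With PS cylinders, two coats can lie horizontally even when one thick coat stands vertically.

I'll start by measuring thickness after each pass. Roughly 90 and then 180 nm would support a surviving first layer.

My key reference is an annealed 90 nm coat. I'll take its orientation as my provisional prediction for each half, then ask how the halves join. Horizontal layers could simply remain stacked, whereas vertical ones would have to register and fuse. The buried boundary is neither wafer nor air, so that prediction needs testing.

I'll quench stacks and single 180 nm controls below the glass transition after about 5, 60, 300 and 1200 seconds. Metal oxide infiltration of the PMMA, polymer removal and cleaving will expose the interiors. Persistent differences would suggest trapping, even without a visible seam, although separate early ordering would remain an inference. Etching waits for those cross-sections.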